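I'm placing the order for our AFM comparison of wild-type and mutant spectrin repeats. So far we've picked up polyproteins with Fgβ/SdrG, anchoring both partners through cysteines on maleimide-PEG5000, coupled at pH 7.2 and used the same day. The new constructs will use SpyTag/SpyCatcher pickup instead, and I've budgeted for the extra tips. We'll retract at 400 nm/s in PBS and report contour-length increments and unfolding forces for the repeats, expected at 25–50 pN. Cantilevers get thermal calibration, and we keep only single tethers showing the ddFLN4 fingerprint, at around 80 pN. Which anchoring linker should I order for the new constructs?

The main change is that SpyTag and SpyCatcher form an isopeptide bond, so the tether can no longer end by releasing the handle. A covalent link will have to break, possibly at the thiol-maleimide junction. That would matter if you were measuring the final rupture, but it happens at nanonewton forces, long after the spectrin repeats and ddFLN4 have unfolded. Fgβ/SdrG already loaded your anchors into that range. The practical cost is that each pickup uses up a partner on the tip, which your budget covers.

Maleimide adducts can also reverse or exchange with other thiols, particularly before the succinimide ring has hydrolysed. With coupling at pH 7.2, use on the same day and no competing thiol in PBS, little should be lost. An occasional detachment would cost you a trace without altering the forces in those you keep. Standard SpyTag and SpyCatcher contain no cysteines of their own, so the swap introduces no competing attachment sites either.

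PEG itself departs from a simple worm-like chain in water, because its segments change conformation under load. This can distort contour-length fits, and is the usual argument for an elastin-like polypeptide linker. The distortion becomes troublesome mainly above about 100 pN, however. Your repeats unfold at 25–50 pN and the fingerprint at around 80 pN, where the effect on increments is small and common to both wild type and mutant.

Finally, PEG5000 is a distribution of chain lengths, so tethers vary somewhat in total length and compliance. That offset subtracts out of contour-length increments, and unfolding force depends only logarithmically on loading rate, so it adds a little scatter to both constructs alike. A shorter linker would bring your weak unfolding events closer to the region of surface adhesion for little gain.

Order the same maleimide-PEG5000 and keep your present coupling conditions. Nothing about covalent pickup undermines it over the forces you will report, and I am confident it suits this comparison.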